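Transient expression in leaves is used to find out whether a set of genes makes a product. For the bioplastic PHB, harvesting when fluorescent markers are brightest, at three to five days, makes sound constructs look dead. Polymer is measurable by day thirteen, with the genes reapplied on day five.

Plasmid rescue is used to confirm which gene underlies a bacterial defect. In bean leaves, a Pseudomonas mutant given its gene back can look impaired at four days yet normal at fourteen, possibly because gene dosage is altered. Both methods mislead when the first available sign dictates when the final outcome is scored.

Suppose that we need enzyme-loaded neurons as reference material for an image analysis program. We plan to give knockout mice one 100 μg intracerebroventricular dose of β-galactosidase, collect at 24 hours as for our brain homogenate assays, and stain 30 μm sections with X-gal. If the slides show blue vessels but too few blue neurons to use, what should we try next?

This schedule is inherited from an assay with a different endpoint, and an outcome that develops later will be missed however well the treatment works. Enzyme in a homogenate is the early sign, like the marker's glow or the mutant's defect. Neuronal staining is the polymer or the rescue. Blank neurons would wrongly suggest a weak dose or a bad batch.

Hippocampal neurons need about 48 hours to stain, although vessels show color on the first day. Unlike the PHB schedule, this one requires no second application.

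1. Repeat with the same batch and the same single dose.
2. Collect the main group at 48 hours.
3. Collect any reserve animals at 72 to 96 hours, since the best time is not established.
4. Inspect neuronal layers, including CA3, against wild-type and untreated knockout sections.
5. Consider changing the dose only if the later neurons also remain blank.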